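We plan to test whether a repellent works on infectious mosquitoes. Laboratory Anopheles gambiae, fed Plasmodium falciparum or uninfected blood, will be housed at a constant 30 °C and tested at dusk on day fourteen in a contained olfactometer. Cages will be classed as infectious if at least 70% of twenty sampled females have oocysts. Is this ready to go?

Best answer: Your label names a final state, but you award it for early progress. A struggling process can clear a low hurdle and still miss a higher one. Hormone-deficient fly larvae given cholesterol, for example, can manage one moult, probably on residual enzyme activity, and look rescued although they then stall.

Your oocysts are that first moult. Most of the "infectious" group would have empty salivary glands, diluting any real behavioural difference, and you might wrongly declare the repellent equally effective.

Heat harms this parasite even once it is established. Almost every oocyst carrier becomes gland-positive at moderate temperatures, but the proportion plunges above 28 °C. The limited evidence puts it near 14% at 30 °C, so your 70% would mean about 10%. Dissect each tested female's glands and classify her by sporozoites. To set sample sizes, run a pilot with daily gland dissections until prevalence is steady. Divide that level by oocyst prevalence to get conversion at your temperature, keeping it distinct from how many infections start and how fast they mature.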